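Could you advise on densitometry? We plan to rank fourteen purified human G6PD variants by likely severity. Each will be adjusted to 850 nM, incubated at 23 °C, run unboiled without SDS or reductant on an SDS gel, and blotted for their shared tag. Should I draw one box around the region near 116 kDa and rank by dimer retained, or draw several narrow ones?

Most people would worry that mutations alter antibody recognition, but detecting a shared tag takes care of that.

I'm more concerned that holding together is standing in for working. When a job has several requirements, a score based on an early one gives full credit to things that fail the rest. Black pepper embryos raised on sucrose mostly become plantlets, for instance, yet many have feeble roots and die in pots. Counting rooted plantlets hides what inspecting the roots reveals.

Your wide box would likewise pool sound and unsound dimers, and could label the most severe variants mildest. As it happens, active G6PD is only about 30% dimer on these gels, the rest being monomer. Variants with impaired structural NADP+ binding can keep more dimer while having little activity, and that dimer runs slowly, probably because its shape is altered. Experience elsewhere is mixed, so verify this in your hands.

Use narrow boxes for the top, middle and bottom dimer bands, plus one for monomer. Subtract background and divide each by their sum. Include wild type and K403Q, a defective control, in at least three independent runs. Flag increased top dimer with reduced monomer, then confirm by activity and size exclusion. Leave wild-type-like variants tied until you have their specific activities and thermostabilities.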